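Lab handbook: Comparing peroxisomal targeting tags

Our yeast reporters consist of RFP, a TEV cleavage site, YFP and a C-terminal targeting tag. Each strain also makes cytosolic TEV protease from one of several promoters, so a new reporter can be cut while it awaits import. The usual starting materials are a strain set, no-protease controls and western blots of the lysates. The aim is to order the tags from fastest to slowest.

Rank the tags by where RFP ends up. Peroxisomes import folded complexes, so protease probably enters on its substrate and keeps cutting. A blot can therefore hide a tenfold difference.

1. Dilute overnight cultures 50-fold into synthetic glucose medium and shake for six hours at 30 °C, so that growth is comparable.
2. Confirm that RFP is punctate without protease, because a cytosolic pool indicates incomplete or saturated import.
3. Take live confocal images at 100× with fixed settings and no saturated pixels, so that brightness tracks concentration.
4. Outline peroxisomes using YFP, which always keeps the tag. Subtract background and divide mean peroxisomal RFP by mean cytosolic RFP to get B. RFP cut after import stays inside and still counts.
5. Calculate the approximate imported fraction, f = Bv/(Bv + 1 − v), with the peroxisomal volume share v ≈ 0.0085. This matters because tiny compartments look bright while holding little.
6. Compare tags at one protease level that leaves RFP measurable in both compartments. Higher f means faster import.

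Protease entry is inferred. An intact fraction on your blot well below f would be consistent with it.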